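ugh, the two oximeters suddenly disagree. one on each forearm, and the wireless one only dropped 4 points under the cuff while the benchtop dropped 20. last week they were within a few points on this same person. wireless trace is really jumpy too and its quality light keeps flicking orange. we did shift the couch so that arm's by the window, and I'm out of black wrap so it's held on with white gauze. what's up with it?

My bet is daylight getting into the wireless sensor. White gauze lets plenty through, and stray light can both flatten the drop and cause the jumpy trace and orange light.

Close the blinds or move the couch back, then cover the sensor and a few centimetres around it with something opaque. Kitchen foil over the gauze works, as does a thick dark sweatshirt, though thin black fabric can pass near-infrared. To check, watch the resting trace while you cover and uncover it. If it steadies and the orange light clears when covered, you've found it.

If it stays jumpy in the dark, the gauze is probably letting the sensor lift or slide. Reseat it flat on the muscle belly at last week's spot and tape it down without squeezing.

If the trace is clean but the drop is still small, check that arm's cuff holds at least 50 mmHg above systolic and the radial pulse disappears. Total haemoglobin climbing steadily during inflation suggests blood is still getting in. Failing that, swap the devices between arms. If the problem follows the wireless unit, check its battery, optical windows and settings, and use the benchtop for today.

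Discard this wireless run, and give the arm about ten minutes to return to baseline before repeating.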